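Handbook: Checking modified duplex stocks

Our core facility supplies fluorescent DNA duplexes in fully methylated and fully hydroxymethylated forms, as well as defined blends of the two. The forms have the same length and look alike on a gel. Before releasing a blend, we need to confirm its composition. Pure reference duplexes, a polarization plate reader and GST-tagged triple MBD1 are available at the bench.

1. Begin with 300 mM NaCl, 0.5 µM protein and 10–20 nM DNA in 20 mM HEPES, pH 7.4. Salt matters most. At the customary 150 mM, this fusion gives a strong signal with almost no methylation preference, probably because its three domains grip DNA electrostatically.
2. Titrate each reference to several micromolar protein at salt levels from 150 to at least 400 mM. This local check is necessary because the recipe rests on one sequence and experience elsewhere is mixed.
3. Fit the dissociation constants and calculate r = Kweak/Ktight. Favour a large r, provided that methylated DNA still approaches saturation, since salt also weakens the binding you want.
4. Use protein near √(Kweak × Ktight), where separation peaks. For simple binding with excess protein, tenfold selectivity gives about half the full polarization span.
5. Read standards containing 0–100% methylated duplex after 10–15 minutes. Confirm a straight line before interpolating blends.
6. Repeat the salt series for any new construct, because domain number changes the requirement.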